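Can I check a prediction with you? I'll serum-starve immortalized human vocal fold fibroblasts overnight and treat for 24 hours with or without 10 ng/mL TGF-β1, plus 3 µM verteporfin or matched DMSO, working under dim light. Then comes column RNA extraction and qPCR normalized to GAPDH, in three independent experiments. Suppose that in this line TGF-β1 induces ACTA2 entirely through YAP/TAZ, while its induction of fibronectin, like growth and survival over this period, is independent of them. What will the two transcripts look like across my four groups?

Let me start with the pathway. TGF-β1 at 10 ng/mL for 24 hours should raise both transcripts in serum-starved fibroblasts. Verteporfin interferes with YAP/TAZ-driven transcription through TEAD, and 3 µM is within its usual working range. On your assumptions, it should therefore remove most or all of the ACTA2 induction and leave the fibronectin induction in place.

My one hesitation is that verteporfin is also a photosensitizer. If illuminated, it can cross-link proteins and damage cells, which might drag down both transcripts regardless of YAP/TAZ. But that needs appreciable light exposure, and you are handling it under dim light, with the cells spending nearly all their time in a dark incubator. I wouldn't expect it to change the pattern. DMSO is matched, and with growth and survival independent of YAP/TAZ, there is no particular reason to expect cell loss to distort the GAPDH-normalized values.

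So, with DMSO alone set to 1 for each gene, verteporfin alone should leave fibronectin near 1 and ACTA2 near 1, or somewhat lower if its basal expression also uses YAP/TAZ. TGF-β1 plus DMSO should raise both, probably by a few fold, although the exact size depends on the line. TGF-β1 plus verteporfin should bring ACTA2 back to or near baseline, while fibronectin stays about as high as with TGF-β1 alone.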